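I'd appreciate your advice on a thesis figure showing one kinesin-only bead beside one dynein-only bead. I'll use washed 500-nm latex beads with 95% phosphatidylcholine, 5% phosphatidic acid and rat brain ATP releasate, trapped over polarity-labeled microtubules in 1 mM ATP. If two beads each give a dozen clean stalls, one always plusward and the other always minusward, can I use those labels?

Those traces would not justify the labels. Your beads usually pull one way throughout a placement, but about half reverse after one release and return.

Record each bead, move it clear of the microtubule and coverslip, and turn the laser off momentarily. Catch the same bead and, after a few seconds, record on the same microtubule. Repeat for beads that hold their direction, since they may still carry both motors.

Show successive placements side by side. Label reversers "both activities," and caption the others with their direction and how many placements you made.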